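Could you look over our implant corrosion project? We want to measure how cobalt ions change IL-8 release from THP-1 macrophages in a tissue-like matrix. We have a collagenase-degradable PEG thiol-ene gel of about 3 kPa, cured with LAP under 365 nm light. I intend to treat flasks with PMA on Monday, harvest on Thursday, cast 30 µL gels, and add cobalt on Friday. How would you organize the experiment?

Cast the gels on Monday with untreated suspension monocytes, and let them become macrophages inside. THP-1 cells differentiated on plastic can survive encapsulation poorly, even with a cure that is gentle on monocytes. Radical sensitivity is the leading explanation, but it is unproven. With your schedule, injury from casting could be confused with cobalt toxicity, and a good count at harvest would give no warning.

Use 5 million cells/mL and cure for two minutes at 10 mW/cm². Move each gel to 500 µL of RPMI with 10% serum and 200 nM PMA. After 72 hours, wash at least twice and switch to PMA-free medium before adding cobalt.

Support for this order comes from one soft formulation, and other groups report mixed outcomes, so verify it in cobalt-free gels. Image live and dead cells on days 1, 3, and 7. Release cells with collagenase and compare CD11b and CD68 by flow cytometry against untreated encapsulated cells and plate-grown macrophages. They should resemble the macrophages. Finally, divide IL-8 by viable cell number at every dose.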